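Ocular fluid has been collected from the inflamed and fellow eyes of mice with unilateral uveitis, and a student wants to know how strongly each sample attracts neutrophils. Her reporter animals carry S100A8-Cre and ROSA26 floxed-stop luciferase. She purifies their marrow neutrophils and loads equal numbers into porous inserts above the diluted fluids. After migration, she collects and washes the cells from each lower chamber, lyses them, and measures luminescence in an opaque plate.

Most people would subtract a blank and compare the wells, and here that is correct.

Write the reading as L = kN + T + b, where N is the number of migrated cells, k is light per cell, T is light from other reporter tissue, and b is the blank.

In a living reporter mouse, T is large and changes between sessions. That may explain why S100A8-Cre can miss neutrophilic uveitis, and limited evidence favors LysM-Cre for contrast in that setting. These wells contain only lysate from purified cells, so T = 0. Washing removes the ocular fluid, and a shared cell preparation and reagent keep k approximately constant. Therefore:

N = (L − b) / k.

Keep S100A8-Cre. Obtain b from cell-free wells and k from the slope of a dilution series of the same neutrophils, checking that samples fall within its linear range. Read every well at the same delay after adding substrate. Divide N by the number loaded, then compare inflamed and fellow samples pairwise, with medium alone showing spontaneous migration.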